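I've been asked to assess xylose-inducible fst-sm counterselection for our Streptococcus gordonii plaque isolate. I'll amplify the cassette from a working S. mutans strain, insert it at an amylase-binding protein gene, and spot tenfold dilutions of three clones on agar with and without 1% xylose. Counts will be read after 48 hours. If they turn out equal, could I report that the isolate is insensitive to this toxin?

That would be a verdict on a whole method from one version of it, chosen because it succeeds somewhere else. An inducible system works only within a window, with little enough activity to live with and enough on induction to stop growth. A version that sits inside the window in one host can fall outside it in another, while a nearly identical version still works.

My three clones would all share one repressor, so their agreement wouldn't help. Equal counts could reflect that repressor, or the insertion site, and I'd be blaming the toxin and talking the lab out of a usable tool.

In fact, equal counts are just what I should expect in S. gordonii if the donor carries XylR(A7S). With XylR(A7T) and the same toxin, counts fall about a thousandfold. Both work in S. mutans, so a working donor tells me nothing about which I have. Stringency of repression might explain the gap, but that is unproven, and our isolate could differ from the one strain behind those figures.

I'll sequence the repressor, promoter, ribosome binding site and toxin gene first, then spot A7S and A7T side by side at this locus. A drop of at least a thousandfold with normal uninduced growth will count as success. If both fail, I'll repeat at a second locus, and report the result only for the alleles and sites tested.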